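A test that recognises things by one trait is blind to relatives without it. My reading on parasitic worm cultures gives a neat case. Endotoxin assays reveal bacterial contamination through lipopolysaccharide, but mycoplasma have none. However sensitive the assay becomes, it won't find them, and they need a test of their own.

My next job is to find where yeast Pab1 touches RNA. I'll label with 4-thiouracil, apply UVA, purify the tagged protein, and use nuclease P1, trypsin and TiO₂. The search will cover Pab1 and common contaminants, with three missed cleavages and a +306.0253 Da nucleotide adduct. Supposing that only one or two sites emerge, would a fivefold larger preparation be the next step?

I'm relying on one identifying trait as well, and more material can't make a mismatched form match. That mass shift is my lipopolysaccharide, and crosslinks of any other mass are my mycoplasma. I might spend a large preparation and still describe too small a binding surface. The resemblance is only in the detection, and my second test can use the existing spectra.

The listed mass assumes the single phosphate that P1 leaves. For reasons still unsettled, the predominant adduct after TiO₂ can have two, so I'll first add +385.9916 Da and count each class. The evidence is thin, but this class outlasts protein phosphatase treatment, as expected of phosphate on a nucleotide. I'll check mine with lambda phosphatase, inspect the fragments at each new site, and scale up only if both forms together still give too little.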